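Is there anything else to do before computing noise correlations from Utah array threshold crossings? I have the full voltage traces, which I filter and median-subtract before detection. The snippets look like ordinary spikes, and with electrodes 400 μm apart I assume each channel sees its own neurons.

Whiten across channels before you threshold. Even at that spacing, background left after median subtraction can trip electrodes together, inflating correlations while snippets look normal.

Compute the channel covariance C of your preprocessed traces and multiply them by (C + εI)^(−1/2), keeping ε small. Find events exceeding 3σ, recompute C from the unwhitened traces without those events, and whiten the full traces using this background estimate. Start detection at −6σ.

Evidence is limited, so verify that ±0.5 ms coincidences fall toward chance (partner rate × 1 ms) while firing rates hold.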